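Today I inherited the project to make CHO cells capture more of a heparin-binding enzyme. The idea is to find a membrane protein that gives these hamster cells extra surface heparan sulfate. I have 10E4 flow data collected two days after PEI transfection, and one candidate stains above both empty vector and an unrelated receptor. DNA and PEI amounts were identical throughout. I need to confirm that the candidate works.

What I lack is a sample showing normal CHO staining. PEI binds heparan sulfate proteoglycans and promotes their internalization. If our candidate merely slows that process, it will beat both controls while adding nothing to resting cells. Identical dosing cannot rule this out.

I'll deliver all three constructs with Lipofectamine as my main comparison, run PEI alongside, and leave some cells untreated. Everything gets harvested together without trypsin. Before looking at the candidate, I'll check each empty vector against untreated cells. Lipids can engage proteoglycans too, so if mine shifts the signal, I'll electroporate. I also need similar surface expression with both reagents, measured with a probe that doesn't bind heparan sulfate.

From background-subtracted medians I'll take R = candidate / empty vector, then log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

We need a gain with both reagents that exceeds untreated cells. Recovery toward untreated levels with PEI alone would suggest protection. Evidence for such protection is thin, so these wells must tell me whether it happens in CHO.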